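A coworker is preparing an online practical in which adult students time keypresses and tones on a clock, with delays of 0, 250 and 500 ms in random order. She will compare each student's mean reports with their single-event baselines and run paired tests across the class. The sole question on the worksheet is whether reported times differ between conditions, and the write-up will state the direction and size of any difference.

This analysis suits the question. Means become ambiguous when a shift is taken as evidence of changed perception, because occasional answers about the wrong event can produce the same shift. Such a claim would call for inspecting untrimmed trials and modeling each student separately. Her worksheet asks only whether the reports change, and a difference in means establishes that whatever its cause. She should run the paired tests as planned and have the class describe any difference, with its confidence interval, as a shift in reported time.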